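To find out how many neurons have received a gene, you mark them with a Nissl stain and count those that glow. But after a large spinal dose, some of the brightest lose that stain, possibly because overproduction upsets their protein synthesis. You overlook your best recipients.

Now take a zebrafish larva, whose liver you outline by staining its biotin. Make the liver overproduce UHRF1, and the staining fades with age, probably because the cells give up specialised work. The organ is still there. Twice, then, our intervention has spoiled our means of recognition.

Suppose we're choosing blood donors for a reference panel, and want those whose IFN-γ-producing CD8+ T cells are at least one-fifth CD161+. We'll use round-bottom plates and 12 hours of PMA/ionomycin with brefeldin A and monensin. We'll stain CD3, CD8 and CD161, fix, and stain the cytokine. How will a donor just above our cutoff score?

Notice that we intervene first and recognise afterwards, so any cell stripped of its label gets misread. For the vector or transgene, substitute PMA/ionomycin. For the fading stain, substitute surface CD161, which this treatment sharply reduces. Our donor will read low, and we may well reject someone suitable.

With neurons and livers, you turn to another label. Here you can keep the same one, because CD161 is apparently internalized, and clone DX12 finds at least some of it in permeabilized cells. So fix and permeabilize with Foxp3 buffers, block Fc receptors, and add DX12 with anti-IFN-γ for 30 minutes at 4°C. Check recovery against each donor's unstimulated cells, and apply your cutoff to surface and intracellular CD161 together.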